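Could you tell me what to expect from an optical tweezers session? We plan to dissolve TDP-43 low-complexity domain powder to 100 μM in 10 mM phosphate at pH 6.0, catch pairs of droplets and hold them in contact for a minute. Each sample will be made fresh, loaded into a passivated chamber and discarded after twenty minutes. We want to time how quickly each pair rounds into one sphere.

The usual fear with TDP-43 is amyloid, but twenty minutes is well inside the lag of roughly three hours expected under these conditions.

My concern is that you are using a sticky molecule at a single, generous loading. When such molecules are crowded, their hold on one another can suppress the very behaviour you want. Certain split fluorescent protein tags, which light up on binding a partner, gain almost no brightness when strung in a row, probably because neighbouring copies bind each other instead.

In your chamber, concentration supplies the crowding and coalescence is what suffers, though the mechanism is unsettled and need not be the same. You could end up reporting solid aggregates from a protein that makes perfectly good liquid droplets.

Expect droplets under 1 μm that adhere without merging, even if held for minutes. For this domain, adding protein beyond a modest level makes droplets smaller. Going to 200 μM can even reduce the haze, so a clearer sample is no sign that you are close to saturation. Diluting from there can bring both larger droplets and more haze.

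Make your first chamber at about 40 μM, where droplets reach 2–4 μm and fuse best. That window is narrow and known for only one construct, so try twofold steps on either side, at the same final pH and age. Take your timings wherever the largest share of pairs merges.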